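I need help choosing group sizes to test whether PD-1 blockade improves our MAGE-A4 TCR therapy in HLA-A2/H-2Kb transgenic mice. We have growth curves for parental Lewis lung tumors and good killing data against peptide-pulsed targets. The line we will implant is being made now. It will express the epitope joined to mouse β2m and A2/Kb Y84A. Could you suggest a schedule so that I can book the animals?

Hold the booking until your T cells recognize that line. With mouse β2m, this chimeric trimer may provoke no response, whether it carries Y84A or a disulfide trap. No group size could then reveal improved TCR therapy.

Rebuild now with human β2m, unmodified Y84 and H74L (mature numbering). This is the strongest available starting point, but it is thinly tested and each change's contribution is unknown. Require killing and cytokine release above an irrelevant-epitope control. Then compare engineered and parental tumor growth, and calculate group sizes from the engineered line's variability.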